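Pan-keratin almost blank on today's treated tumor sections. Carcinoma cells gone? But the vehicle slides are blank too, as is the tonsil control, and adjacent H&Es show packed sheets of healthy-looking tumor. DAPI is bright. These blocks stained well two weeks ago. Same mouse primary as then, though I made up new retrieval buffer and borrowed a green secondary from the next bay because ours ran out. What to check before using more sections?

Check the borrowed secondary first. Blank tonsil means the stain failed, and your H&Es show the carcinoma is still there. Read the tube: it must be anti-mouse, rather than raised in mouse, and match your primary's isotype. An anti-rabbit, or an anti-IgG2a against an IgG1 primary, would give exactly this. Confirm that its fluorophore suits your green channel too.

Next is the retrieval buffer. Check the recipe, dilution and pH against what worked before, usually pH 6 for citrate or pH 9 for Tris-EDTA, and remake it if in doubt. Bright DAPI says nothing about retrieval. Less likely are omitted primary or wrong imaging settings, and viewing the slide from two weeks ago quickly tests the microscope.

If nothing turns up, stain four tonsil sections with freshly diluted primary, crossing today's buffer and a proven buffer with the borrowed secondary and a proven anti-mouse. Failure will follow the faulty reagent. If all four are blank, try another primary aliquot and check the retrieval temperature. If all work, a step was probably missed.

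Keep today's slides, because you can probably rescue them. Soak off the coverslips in PBS, reblock and apply the correct secondary, typically 1:500 for an hour. If the buffer was at fault, repeat from retrieval.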